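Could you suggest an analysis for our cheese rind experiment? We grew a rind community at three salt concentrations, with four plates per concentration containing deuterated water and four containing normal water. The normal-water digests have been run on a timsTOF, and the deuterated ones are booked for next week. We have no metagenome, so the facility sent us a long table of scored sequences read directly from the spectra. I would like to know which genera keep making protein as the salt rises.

Your result will depend heavily on how much of that table you let into the search. It probably contains many misreadings that weigh the same as a real peptide and differ by a few residues. They were tailored to your spectra, so they can win over the real peptide and pass decoy filtering. An active genus then loses its evidence, and no later cleanup returns it. A smaller database can therefore give you more correct labeled peptides.

Before next week, mix any heavily labeled digest one to one with its unlabeled counterpart, so that each run contains identifiable reference peptides. Build the database from the normal-water runs alone.

Pool those predictions across salt levels and filter hard. For Casanovo, begin with scores above 0.99. That value rests on limited experience with Casanovo 3.5 and MS-GF+, so your instrument or software may need another.

Search the entries as whole peptides, with digestion switched off and a 1% false discovery rate. Measure deuterium incorporation with a tool such as MetaProSIP.

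Next, tune the threshold by running complete searches at, say, 0.95, 0.98, 0.99 and 0.995. Keep whichever gives the most labeled peptides found in two or more samples and in reference proteins of plausible rind organisms. Look at the spectra that switch sequence, because that is where rescued peptides appear.

To check errors, append tryptic peptides from an organism that cannot be present, at r foreign entries per target entry. With E foreign and T target peptides identified, E(1 + 1/r)/(T + E) should be near 1%. This overlooks almost-right sequences, so watch the share without a reference match too.

Finally, assign lowest common ancestors with leucine and isoleucine merged, and require three replicated peptides per genus. Put unassigned labeled peptides and those from odd taxa through a similarity search. Then compare salt levels, remembering that an undetected genus may simply be rare.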